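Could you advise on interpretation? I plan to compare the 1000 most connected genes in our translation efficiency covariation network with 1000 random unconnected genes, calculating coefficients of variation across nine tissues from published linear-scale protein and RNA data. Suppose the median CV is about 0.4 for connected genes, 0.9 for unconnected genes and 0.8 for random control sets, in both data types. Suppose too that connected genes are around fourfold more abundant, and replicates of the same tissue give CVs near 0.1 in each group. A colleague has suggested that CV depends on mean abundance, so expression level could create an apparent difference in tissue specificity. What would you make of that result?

The colleague's concern has a real basis, because scarce transcripts and proteins are usually measured less precisely. Under pure counting noise, fourfold greater abundance would halve the CV, which is temptingly close to the contrast between 0.4 and 0.9. That explanation also predicts a large difference between replicates of the same tissue, however, and these give about 0.1 in every group.

Independent sources of variation add approximately as squares. Removing replicate noise leaves a CV of about 0.39 for connected genes, 0.89 for unconnected genes and 0.79 for random controls. To produce the gap, noise in the unconnected group would need a CV of about 0.8, eight times that observed. Simple scaling cannot produce it either, since multiplying linear-scale values by four multiplies the standard deviation and mean equally.

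A separate possibility is biological. Abundant genes are often housekeeping genes, and broadly expressed genes may qualify more readily for a covariation network. Connectivity could therefore partly mark a class of abundant, widely used genes. This would affect the explanation for their uniformity, but the uniformity itself would remain real. An abundance-matched comparison would be needed only to claim that connectivity predicts it independently of expression level.

The result should be read as showing that highly connected genes really are more uniformly expressed across these nine tissues, with about half the relative variation of random genes at both RNA and protein levels. Unconnected genes lie close to the random background, so the main finding is the low tissue specificity of the connected set. Abundance-dependent measurement noise is far too small to account for it, although the association does not show that connectivity causes the stability.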